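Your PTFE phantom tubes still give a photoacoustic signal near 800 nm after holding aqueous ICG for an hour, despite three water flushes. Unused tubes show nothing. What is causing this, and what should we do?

The likeliest cause is ICG adsorbed to the tube wall. ICG is amphiphilic, so it can cling to hydrophobic plastics such as PTFE, and water removes it poorly. If the tubes are easy to swap, I'd replace them. Otherwise, wash them as follows:

- Flush with about ten tube volumes of 70 percent ethanol, which lifts ICG much better than water. Keep it off the surrounding phantom and transducer.
- Refill, soak for 10 minutes and flush again.
- Rinse thoroughly, fill with degassed water and image beside an unused tube at the same settings.

If some signal survives, try a 30 minute soak in warm 0.1 to 1 percent Tween 20. Rinse very well afterwards, because leftover detergent changes ICG's spectrum and encourages bubbles.

The other possibility is dye trapped in connectors or a reused syringe, which then seeps back into the rinse water. To tell the two apart, image while pushing fresh water through from a clean syringe. Wall deposits stay put, and look like a ring or top and bottom arcs if you can resolve the lumen. Dye from the fittings fades with flow and creeps back on standing, in which case replace the fittings. Isolated bright spots suggest deposited aggregates, which need the same ethanol wash and a fresh, fully dissolved stock.

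When checking the result, scan from about 700 to 900 nm, since bound or aggregated ICG can peak away from 800 nm. Call a tube clean when it matches the unused one within your normal repeat variation, and discard it if two washes don't get it there. Subtracting the residue is a last resort, because it can bleach or leach during a run.

For future sessions, fill just before imaging, rinse straight afterwards and work from low to high concentration, with a water blank between samples. Use fresh tubing for blood or serum, as albumin pulls ICG off the wall. Recheck any weak samples already measured in these tubes, since they may have read high.

Even in new PTFE, ICG seems to aggregate on the wall, which can move its peak from 780 toward 800 nm. Before using its spectrum as a reference, scan it beside 100 mM copper sulfate in identical tubing. If only the ICG forms a ring, try another tube material, and check for a filled disc and a match to that solution's cuvette spectrum.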